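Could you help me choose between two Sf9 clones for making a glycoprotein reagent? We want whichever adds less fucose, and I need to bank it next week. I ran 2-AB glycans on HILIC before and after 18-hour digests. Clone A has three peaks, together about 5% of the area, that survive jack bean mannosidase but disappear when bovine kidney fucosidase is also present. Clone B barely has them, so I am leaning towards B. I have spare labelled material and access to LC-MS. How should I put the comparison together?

Hold off on banking B, because those three peaks may contain no fucose. Bovine kidney fucosidase can include up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc shields its arm from mannosidase, and if the contaminant removes it during your 18 hours, the glycan is trimmed to Man1GlcNAc2. Clone A might simply make more GlcNAc-terminated glycans. Core fucose would not itself explain their resistance, since it leaves the mannose arms exposed.

Here is the order I would work in. Steps 2 and 4 decide your choice.

1. Look up the side activities on both enzyme certificates, and add their substrates to your candidates.
2. For each clone, set up four aliquots: untreated, β-N-acetylglucosaminidase only, mannosidase only and fucosidase only. A peak that moves with glucosaminidase and at least partly resists mannosidase has terminal GlcNAc, though it could carry fucose too.
3. Track the products in glucose units. Uncapping should take peaks near 5.0, 5.7 or 6.7 to roughly 4.3, 5.2 or 6.2. Core fucose loss also subtracts about 0.5, so the distance moved cannot settle the matter.
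4. Get a composition for each peak by LC-MS. Fucose accounts for 146.06 Da and GlcNAc for 203.08 Da. Fucose confirmed here stands, whatever the digests did.
5. Challenge your fucosidase lot with a fucose-free, GlcNAc-terminated standard at your substrate amount, dose and time. Contamination is a likely but unproven cause of such losses, and lots differ. If GlcNAc comes off, repeat with recombinant fucosidase or a shorter incubation that still cleaves a fucosylated standard.
6. Total the confirmed fucosylated peaks for each clone from the untreated profiles, because mannosidase alone can remove much of a capped peak. Include any fucosylated species that mannosidase digested, and list unresolved peaks separately as "fucosylation not established."

Rank the clones on those totals. B's apparent advantage may shrink or disappear.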